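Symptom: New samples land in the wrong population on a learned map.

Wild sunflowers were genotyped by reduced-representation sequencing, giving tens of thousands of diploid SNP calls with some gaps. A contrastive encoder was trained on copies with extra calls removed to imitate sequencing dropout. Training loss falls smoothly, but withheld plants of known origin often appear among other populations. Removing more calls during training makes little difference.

Add unflagged allele flipping and make it the main augmentation. Dropout imitates the instrument well, but as the only corruption it can leave severalfold more misassignments at any strength. The cause may be that surviving calls remain an exact fingerprint of each plant, though this is unproven.

1. Whenever a view is generated, sample two independent rates, f and m, uniformly from 0 to 0.99. Do not lower f to match your genotyping error rate.
2. Select called sites with probability f. Set selected homozygotes to 1, and selected heterozygotes to 0 or 2 with equal odds.
3. Remove calls with probability m, one-hot encode 0, 1, 2 and missing, and retrain.

To verify the repair, cross maxima of 0, 0.5 and 0.99 for both rates over several seeds, scoring withheld plants by their three closest training neighbors. Sparse panels or weak structure may change the benefit. Also delete a shared 20% of loci within groups of withheld plants, and confirm that shared gaps do not pull them together.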